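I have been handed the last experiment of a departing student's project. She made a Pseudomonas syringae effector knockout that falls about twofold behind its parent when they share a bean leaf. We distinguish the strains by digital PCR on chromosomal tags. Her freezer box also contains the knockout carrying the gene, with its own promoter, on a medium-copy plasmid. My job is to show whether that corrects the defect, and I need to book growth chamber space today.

The length of the booking matters most. My instinct is to stop as soon as the defect shows, before plasmids get lost. But plasmid rescue can lag far behind the defect, even with a native promoter. A one-week booking could make a working construct look useless, so I need plants that last well into the population plateau.

First, I'll use a wild-type growth curve to choose harvests during rapid growth, at the start of the plateau and in the late, symptomatic plateau. At 5 × 10⁴ CFU/ml in bean, that suggests days 4, 7 and 14. I'm recording the last as my primary endpoint now.

Second, I'll keep her promoter. Constitutive expression may not rescue, and strong expression can impair even wild type.

Third, I'll compete the knockout and complemented strain separately against the parent at 1:1. Both get sampled at every harvest, with at least three replicates in each of three experiments. Late rescue means nothing if the knockout has also caught up. I'll add an empty-vector control and plate for plasmid retention and viability, since PCR also counts dead cells.

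Fourth, I'll turn tag counts into a competitive index, CI = (test/parent in leaf) ÷ (test/parent in inoculum), and analyze its logarithm.

Fifth, I'll compare each day's complemented CI with the knockout's and with 1. No significant improvement means no detectable rescue. Improvement that stays below 1 is partial rescue, and improvement indistinguishable from 1 fits full rescue. Confidence intervals will show whether I merely have noisy data.

If rescue never appears, I'll compete the parent carrying the construct against the plain parent in leaves and rich medium to look for a cost, then try a single chromosomal copy.

This timing rests on very few genes and its cause is untested. If our defect proves transient, I must test while it lasts.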